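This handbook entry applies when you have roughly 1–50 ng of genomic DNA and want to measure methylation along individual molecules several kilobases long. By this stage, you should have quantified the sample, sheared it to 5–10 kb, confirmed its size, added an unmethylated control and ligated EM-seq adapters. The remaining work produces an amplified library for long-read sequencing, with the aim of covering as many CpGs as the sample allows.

Steps 2 and 3 matter most. They replace denaturation in 20% formamide at 85 °C, which works but delivers less long library and more duplicates. The probable reason is heat-induced breakage, as a severed strand cannot amplify however many cycles you run.

1. **Complete TET2/BGT protection, purify on beads and elute in 6.6 µL.** The small volume leaves room for formamide. Concentrate an oversized eluate in full so that no input is thrown away.
2. **Add 13.4 µL formamide in the fume hood.** The resulting 20 µL is about 67% formamide, and every percentage point reduces the melting temperature by around 0.6 °C.
3. **Denature at 80 °C for 10 minutes and chill without delay.** The lower temperature should spare more long strands, while rapid cooling limits reannealing.
4. **Bring to 100 µL with deamination reagents and incubate according to the kit.** Do not purify beforehand. APOBEC remains effective in the 13.4% formamide carried over.
5. **Purify the deaminated DNA and amplify with KOD One or an equivalent.** The polymerase must handle both uracil and long templates.
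6. **Select with 0.82–0.9 volumes of ProNex beads.** Short products would otherwise take up sequencing capacity. A read N50 of about 5 kb is normal.
7. **Inspect the unmethylated control.** Cytosines that escape deamination are scored as methylated. Cross-check against short-read data if you have any.
8. **Downsample to a common depth before comparing duplicates and CpG coverage.** A more complex library can produce slightly less raw output.

These conditions are not a proven optimum, and the size of the complexity gain is uncertain. Before adopting a different enzyme formulation or smaller deamination volume, divide one sample between the old and new conditions and amplify both equally. Do not expect this procedure to rescue degraded material, including formalin-fixed DNA.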